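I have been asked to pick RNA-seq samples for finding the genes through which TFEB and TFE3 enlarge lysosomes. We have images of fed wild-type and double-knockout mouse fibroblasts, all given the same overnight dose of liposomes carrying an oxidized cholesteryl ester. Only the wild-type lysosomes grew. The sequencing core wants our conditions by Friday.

My gene list could merely reflect which cells received lipid. Even when fed, these knockouts can accumulate less dextran and gain no detectable cholesterol from liposomes, so failed delivery can resemble protection. Reports are mixed, so ours need checking first.

I will run a dose and time grid, wash the cells, and calculate load as treated minus vehicle cholesterol, each per milligram of protein. Then I will sequence at concentrations giving equal loads, keeping an equal-dose pair. If loads never overlap, these samples cannot identify genes acting after uptake.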